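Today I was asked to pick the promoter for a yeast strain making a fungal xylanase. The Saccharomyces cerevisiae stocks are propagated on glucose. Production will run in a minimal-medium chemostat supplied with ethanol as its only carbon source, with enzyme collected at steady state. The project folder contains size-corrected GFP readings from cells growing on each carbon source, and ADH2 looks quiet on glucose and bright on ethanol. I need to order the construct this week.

Normally I would pick the promoter that is bright on ethanol, although that reasoning fails for unfed minimal glucose batches, where ADH2 can be over tenfold weaker once the sugar is gone. There I would run time courses, starting with SSA1 for two days or HXT7 for one. But our chemostat keeps cells growing on supplied ethanol, with no diauxic shift during collection. The ethanol readings are therefore the relevant ones. I will order the ADH2 construct and, as usual, check biomass and xylanase titre at our working dilution rate.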